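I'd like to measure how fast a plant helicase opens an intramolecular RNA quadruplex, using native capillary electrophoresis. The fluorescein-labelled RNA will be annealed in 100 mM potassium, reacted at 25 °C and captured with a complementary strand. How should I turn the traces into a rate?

Consider first whether your readout gathers more than its target, because any extra contribution inflates it. Calipers on a mouse's cheek tumor also grip muscle, and can report a sizeable growth where almost none exists.

Your trap likewise captures strands from any intermolecular quadruplex formed during annealing, so a resistant intramolecular fold could appear to open readily. In gel assays the intermolecular form can furnish all the duplex, though your enzyme may behave differently.

Take the rate from the disappearance of the intramolecular peak itself. Identify peaks with folded RNA, a duplex marker and lithium-annealed RNA, without assuming the gel's migration order. Divide each by the total for all RNA peaks. If the intramolecular fraction falls more than with trap alone, fit it to c + A·exp(−kt) and report k as an apparent rate.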